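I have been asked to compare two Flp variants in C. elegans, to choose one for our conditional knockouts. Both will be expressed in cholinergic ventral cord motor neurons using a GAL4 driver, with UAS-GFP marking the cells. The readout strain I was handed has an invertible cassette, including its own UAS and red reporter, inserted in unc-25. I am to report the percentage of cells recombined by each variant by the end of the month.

First I need to ask whether these cells express the host gene. Since unc-25 makes GABA, they should not. Fly reporters in such loci can stay dark despite GAL4 and Flp, perhaps through silencing, so both variants could falsely look dead. I don't know that worms behave likewise, so I will test this allele with a pan-neuronal driver and Flp, and my driver with a reporter proven in these neurons. If both label while my pairing stays dark, the strain is sound but unsuitable. I will then compare variants using the proven reporter, scoring double-positive over green cells per worm.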